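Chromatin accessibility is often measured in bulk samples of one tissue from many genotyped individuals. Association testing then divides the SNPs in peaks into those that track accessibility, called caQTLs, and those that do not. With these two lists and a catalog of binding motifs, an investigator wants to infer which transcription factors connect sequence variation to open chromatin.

Test motif disruption within each cell type's accessible regions, limiting caQTLs and controls alike to those regions. The reason lies in how the counts arise.

Suppose a factor acts in one cell type and contributes k extra motif-altering caQTLs. SNPs also alter its motif incidentally, with probability p. Among N caQTLs, incidental hits number about Np, with standard deviation √[Np(1 − p)]. Given plentiful controls, the excess stands out by roughly

z = k / √[Np(1 − p)].

Including other cell types' peaks increases N without increasing k. At equal p, a hundredfold larger N makes z ten times smaller, however well allele frequencies are matched. Narrowing to the relevant regions keeps k and sheds noise. But p depends on those regions' ordinary sequence, so it must be estimated there. Outside controls would turn a difference in motif content into a false excess.

To apply this, first obtain single-cell ATAC profiles of the same tissue and stage. They only determine which regions belong together, so unrelated individuals suffice. Derive sets from cell types or thresholded topics, verify that they are open in the right cells, exclude batch topics, and hold broadly open regions in separate sets.

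Next, collect each set's caQTLs and tested, non-associated SNPs. Define delta as the more accessible allele's motif score minus the less accessible allele's, and count magnitudes above a cutoff, trying values around 2. Compare the two groups with Fisher's exact test, correct for all motif and set combinations, and collapse redundant motifs. A positive sum of delta across the set's caQTLs ties the motif to opening, and a negative sum ties it to closing.

Finally, add a pooled test for widespread factors. Matching its covariates also gives you a check on the advantage of stratifying, which has little empirical testing. Expect little benefit in homogeneous tissue, and treat hits as candidates until expression and binding or perturbation data support them.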